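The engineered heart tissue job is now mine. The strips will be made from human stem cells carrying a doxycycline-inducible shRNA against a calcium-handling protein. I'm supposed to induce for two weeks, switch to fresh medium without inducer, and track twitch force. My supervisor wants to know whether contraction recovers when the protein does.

My medium change would lift silencing and remove doxycycline together. In inducible frataxin knockdown mice, function can rebound while key tissues remain severely depleted, though labs disagree. For my strips the question is open, so I won't treat stronger twitches as proof that the protein is responsible.

I'll blot strips when force first rises, beside still-induced and unmodified ones. Recovery with the drug present would show that the protein suffices, so I'll also cast strips that stay on doxycycline, give them an shRNA-resistant copy or empty vector, and compare their protein and force with the washout set.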